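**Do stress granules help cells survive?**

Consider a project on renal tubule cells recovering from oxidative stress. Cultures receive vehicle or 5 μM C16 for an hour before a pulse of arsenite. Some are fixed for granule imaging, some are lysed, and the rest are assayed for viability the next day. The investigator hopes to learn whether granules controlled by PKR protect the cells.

Most people would first plot survival against granule number and credit any relationship to PKR signaling. Yet this pretreatment can nearly abolish granules while eIF2α stays phosphorylated. As with actinomycin D, nuclear HuR and TIA-1 enter the cytoplasm, which might itself affect survival.

Before interpreting viability, blot phospho-eIF2α and measure each cell's mean nuclear to mean cytoplasmic HuR ratio, with and without arsenite. If C16 lowers the ratio, repeat using PKR depletion or a dose verified to inhibit PKR without moving HuR. Relocation accompanies suppression, but its causal role remains unproven.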